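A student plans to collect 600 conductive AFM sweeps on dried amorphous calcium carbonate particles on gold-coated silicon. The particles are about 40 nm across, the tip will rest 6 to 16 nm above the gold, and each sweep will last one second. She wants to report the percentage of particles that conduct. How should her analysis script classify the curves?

The obvious rule is to count any slope above the electronic noise. That assumes a negative specimen would read zero, even with the electrodes almost touching. Wherever a signal can arrive without the specimen's help, such a rule turns background into positives.

Here the relevant separation is 6 to 16 nm, whatever the particles' diameter. This excludes ordinary tunnelling, yet poorly understood leakage can occur up to about 20 nm, even with dry samples and reproducible curves. Her percentage could be inflated, and might merely describe how many particles lie low. Findings vary among laboratories, with some limits as small as 2 to 6 nm, so she must measure her own.

The script therefore needs data from insulating vaterite and conducting gold particles, covering the same heights on the same setup. For each sweep it should calculate h = z(tip in contact) − z(substrate) and fit the slope near zero bias. The cutoff is the h beyond which vaterite reads as noise while gold still conducts well. It should classify only particles above this cutoff, and label current in the rest "not distinguishable from leakage".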